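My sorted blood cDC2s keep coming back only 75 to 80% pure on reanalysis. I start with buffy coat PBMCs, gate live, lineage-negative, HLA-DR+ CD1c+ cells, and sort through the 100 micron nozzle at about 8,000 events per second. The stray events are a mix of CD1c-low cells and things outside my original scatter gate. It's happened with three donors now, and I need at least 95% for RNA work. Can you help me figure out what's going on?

My best bet is that cells are deteriorating after sorting, with some true contamination from a generous CD1c gate. Dying cDC2s shift in scatter and lose staining. Rerun an aliquot immediately with fresh viability dye, after flushing until a buffer tube runs clean, and see where the strays fall.

1. If they are dead cells or debris, improve handling. Sort at 4°C into serum-coated polypropylene tubes containing medium with 20% FBS, and keep collections short.
2. If they are live and lineage-positive or clearly CD1c-negative, suspect doublets or sorting errors. Recheck drop delay, use purity mode and two singlet gates, and filter into buffer with 2 mM EDTA. Make sure CD19, CD20 and CD14 are excluded, since B cells and some monocytes express CD1c.
3. If they sit just below the CD1c gate, they may be good cDC2s, since slight dimming on reanalysis is normal. Confirm with FcεRIα or CLEC10A, and tighten the gate if they lack these.

For the next donor, I'd enrich first with a negative-selection pan-DC kit, then sort at 2,000 to 3,000 events per second. Starting from under 1% of PBMCs makes every sorting error costly. If live purity remains below 95%, do a yield sort followed by a purity sort. Collect RNA samples directly into lysis buffer, with a separate aliquot in medium for checking purity.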